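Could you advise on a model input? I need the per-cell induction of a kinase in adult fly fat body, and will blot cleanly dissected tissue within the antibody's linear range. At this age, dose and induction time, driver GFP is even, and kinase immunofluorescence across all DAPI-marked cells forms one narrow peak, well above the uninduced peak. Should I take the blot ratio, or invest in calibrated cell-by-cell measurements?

Most people would ask about saturated bands, but you are working in the linear range. The more interesting issue is letting a tissue average speak for each cell. That fails when some cells respond and others sit still, diluting them. It can happen in fat body despite even GFP, leaving the responders' increase several times larger than the blot implies.

For that, however, there must be a group left behind. Your signal comes from the kinase itself, DAPI ensures that negative cells would be counted, and the conditions match the blot. Nonresponders would appear at the uninduced position, whereas your whole population moves together.

Take the blot ratio. Normalise to loading, divide induced by uninduced, and enter the mean across biological replicates, with its uncertainty, as the per-cell value.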